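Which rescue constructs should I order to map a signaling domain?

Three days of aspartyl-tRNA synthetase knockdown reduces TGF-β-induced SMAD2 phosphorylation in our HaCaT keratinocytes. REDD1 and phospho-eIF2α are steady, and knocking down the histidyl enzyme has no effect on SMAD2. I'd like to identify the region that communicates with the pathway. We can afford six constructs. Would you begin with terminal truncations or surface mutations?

Best answer: Hold the order until you know how much protein these cells make. If SMAD2 is responding to poor translation, your constructs will just map what the enzyme needs to charge tRNA. Both markers can stay steady through a roughly 70% drop in synthesis. That is documented only narrowly, so check your own cells.

At day three, give both knockdowns and non-targeting controls [³⁵S]methionine/cysteine for two hours in full medium with serum. Pretreat background wells for 30 minutes with 100 µM cycloheximide. Count acid-precipitable label per cell, subtract background throughout, and divide by the control. If the histidyl knockdown spares translation, it tells you nothing about a special role for your enzyme.

If your target lowers synthesis, find cycloheximide doses on either side of that loss and apply them for three days, with fresh drug and medium daily. Cross-check with lactimidomycin, and examine total SMAD2 alongside the phosphorylated fraction.

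Domain mapping is a better investment if the drugs fail to copy the knockdown, though you could still be selectively losing one regulator.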